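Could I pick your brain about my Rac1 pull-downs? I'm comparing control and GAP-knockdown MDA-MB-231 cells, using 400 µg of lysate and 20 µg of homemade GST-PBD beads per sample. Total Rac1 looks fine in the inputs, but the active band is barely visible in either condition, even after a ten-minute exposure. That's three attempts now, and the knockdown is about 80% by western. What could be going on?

My best bet is that Rac1-GTP is hydrolysing during handling, or the beads have lost activity. Load lysate aliquots with GTPγS or GDP (0.1 and 1 mM respectively, 10 mM EDTA, 15 minutes at 30°C, then 60 mM MgCl2) and pull down both.

1. If GTPγS gives a strong band, fix handling first. Use fresh, ice-cold lysate with 10 mM MgCl2, clear for two minutes, bind for 30 to 45 minutes and wash quickly.
2. If it is weak, remake the beads, check for intact GST-PBD by Coomassie and freeze single-use aliquots in glycerol.
3. If only your samples stay faint, basal activity is probably low. Use 800 to 1,000 µg from subconfluent cells, or stimulate with 50 ng/ml EGF for two to five minutes.

Failing that, try a Rac1 G-LISA.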